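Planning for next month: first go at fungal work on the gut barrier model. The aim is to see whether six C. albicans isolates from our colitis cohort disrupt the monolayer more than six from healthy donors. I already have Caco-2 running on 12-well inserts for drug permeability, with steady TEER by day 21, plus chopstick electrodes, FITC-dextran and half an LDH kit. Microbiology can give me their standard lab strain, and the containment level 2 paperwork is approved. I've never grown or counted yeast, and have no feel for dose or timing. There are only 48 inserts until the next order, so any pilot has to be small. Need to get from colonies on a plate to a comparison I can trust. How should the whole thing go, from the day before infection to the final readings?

I'd spend six inserts on a pilot, then run three independent experiments of 14: twelve isolates, the lab strain and an uninfected control. Stagger seeding accordingly.

The day before, grow one colony of each in 5 mL YPD for 16 hours at 30°C and 200 rpm, and remove any amphotericin from your cells. Wash the yeast twice in PBS, vortex, and count a 1:100 dilution on a haemocytometer, expecting roughly 2 × 10^8/mL undiluted. Equilibrate monolayers in serum-free, phenol red-free medium, read baseline TEER, then infect apically in 0.5 mL. Plate diluted inocula to confirm doses.

Choose that medium before using inserts. Damage needs hyphae, and vaginal isolates often make few in serum-free DMEM even when the lab strain filaments. Gut isolates may differ, so compare all thirteen in DMEM and RPMI 1640 in cell-free wells for 24 hours at 37°C in CO2, and take whichever gives hyphae more consistently.

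Pilot one isolate per group at 10^4 and 10^5 yeast per insert, the lab strain at 10^5, and an uninfected insert to check the barrier tolerates the medium, reading TEER at 8, 24 and 48 hours. An early rise is normal. Choose the dose and time at which isolates clearly lower it, or use 10^6 if nothing moves. Read controls first, and disinfect electrodes in 70% ethanol and rinse between wells.

At the endpoint, read TEER, photograph hyphae and collect apical medium for LDH. Then add 1 mg/mL 4 kDa FITC-dextran and sample basolaterally after two hours. Finally, lyse the uninfected insert with Triton for maximum LDH.

Average each isolate's percentage of baseline TEER across runs and compare six against six, since isolates are your replicates. Expect to detect only large differences.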